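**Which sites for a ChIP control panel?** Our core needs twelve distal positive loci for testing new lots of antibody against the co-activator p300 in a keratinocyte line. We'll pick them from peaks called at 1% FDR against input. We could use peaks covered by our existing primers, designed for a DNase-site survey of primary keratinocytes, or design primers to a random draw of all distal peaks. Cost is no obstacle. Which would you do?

**Highest-voted answer.** You need individual hits that will reproduce in another assay, and the random draw relies wholly on their significance in the first. A low nominal error rate offers no such assurance.

For open-chromatin proteins such as p300, a quarter or more of significant peaks can sit in inaccessible regions, mostly distal ones, and for unknown reasons they generally fail retesting. Around four of twelve random loci could be duds, and you might reject good antibody because of them.

Use the existing primers, because they restrict you to DNase-sensitive peaks, which are the ones worth keeping for this protein. A map from primary cells of the same lineage is normally adequate. Confirm that each peak's best 250 bp directly overlaps a sensitive region, then try about fifteen loci in two independent ChIPs with a trusted lot. Adopt twelve that show at least twofold enrichment over the mean of two negative regions.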